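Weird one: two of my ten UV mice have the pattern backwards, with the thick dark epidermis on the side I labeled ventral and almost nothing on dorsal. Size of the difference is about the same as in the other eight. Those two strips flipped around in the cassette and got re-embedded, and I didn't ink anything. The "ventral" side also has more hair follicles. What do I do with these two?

Those two were almost certainly embedded upside down. They're the two that flipped, the effect is the usual size, and the dorsal surface of a mouse ear normally has more hair follicles, so your "ventral" side looks dorsal. I'm assuming these are ear strips irradiated from above.

Confirm it using anatomy alone, because assigning sides by epidermal thickness would build the expected answer into your data. Have a colleague orient coded sections from all ten mice, plus unirradiated controls if you have them, ignoring the epidermis as far as possible. Besides having more follicles, the dorsal side usually has thicker connective tissue and most of the skeletal muscle lying against the cartilage. Check that these landmarks work in your eight good samples, and look at several sections per ear, since muscle is sparse near the tip.

If the landmarks agree, relabel the two and keep them. Preserve the original labels and record the flip, the re-embedding and the criteria you used. Run the analysis with and without them, and mention the correction in your methods.

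If they're ambiguous, cut deeper levels or use leftover tissue from nearer the ear base, where the muscle is easier to see. A trichrome stain helps it stand out. If you still can't tell, exclude those two from the dorsal versus ventral comparison as having lost orientation, which leaves you eight paired observations. Only if the anatomy clearly supports your original labels would I look into whether those ears were folded over during exposure.

Next time, blot the ear and mark the dorsal surface with tissue marking dye before cutting strips. Use green or blue, since black can be confused with melanin, and let it dry before fixing. Sandwiching the strips between biopsy sponges will stop them from turning over in the cassette.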